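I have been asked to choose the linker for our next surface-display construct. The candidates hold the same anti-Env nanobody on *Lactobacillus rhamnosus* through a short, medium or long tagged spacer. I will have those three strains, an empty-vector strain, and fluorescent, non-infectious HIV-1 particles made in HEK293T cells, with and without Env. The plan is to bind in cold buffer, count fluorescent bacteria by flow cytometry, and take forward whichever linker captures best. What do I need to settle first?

I need the right baseline. My instinct is to subtract Env-deleted particles, but they label about three times as many empty-vector cells as Env-bearing particles do, and stick similarly to display cells. That subtraction would hide roughly half the capture and could make a useful linker look dead.

I'll match the stocks by p24 and run both on all four strains, with 50 mM methyl-α-D-mannopyranoside in every binding tube. This cuts Env-deleted sticking about four- to sixfold while preserving Env-bearing binding to display cells. If bacterial mannose-binding lectins are responsible, as seems likely, the sugar works by competing for them. Sugar-free tubes in my first run will check both effects with our constructs.

The sugar won't lower Env-bearing background, though, and the Env-deleted reading will drop below it. Subtracting that reading would now flatter every linker.

I'll stain the tag separately, since fewer than half the cells may display the nanobody and a poor score could reflect poor display. Then I'll choose the linker by display minus empty-vector signal, using Env-bearing particles for both.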